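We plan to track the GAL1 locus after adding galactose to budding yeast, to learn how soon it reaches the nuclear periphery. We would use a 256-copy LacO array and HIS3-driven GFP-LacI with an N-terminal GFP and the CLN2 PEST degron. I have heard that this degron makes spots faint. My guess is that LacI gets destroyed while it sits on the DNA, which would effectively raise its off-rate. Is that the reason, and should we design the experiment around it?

Yes, plan around the dimming. In budding yeast, that fusion gives spots about 15-fold dimmer than weakly expressed stable GFP-LacI at much the same low background. Losing faint spots between frames would make arrival times unreliable.

Your explanation is possible, but the cause has not been settled. The degron might instead interfere with binding, or incomplete breakdown might leave fluorescent fragments that cannot bind. Lowering expression of a stable protein helps in any of these cases.

1. Remove the degron and drive GFP-LacI from the weak REV1 promoter. This is the change that counts most, since it recovers the bright spot while keeping the nucleus dark.

2. If you want to confirm the gain before replacing your construct, image a few independent transformants of each version. Keep the array, GFP position and microscope settings identical.

3. Compare spot brightness in cells whose nuclear backgrounds match, at the low level you will use for tracking. A clear advantage for the stable protein means you should switch. If the spots are alike, either version will serve.

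4. Should another part of the project require the degron, move GFP to the C-terminus of LacI. At low expression, this brightens the degron fusion's spots about fivefold and cuts its background by more than half. Whether that fully catches up with stable protein remains open.

5. Add a red nuclear envelope marker, collect baseline stacks, induce with galactose, and measure the distance from spot to envelope in each frame. Define the peripheral zone beforehand, and record lost spots as missing so that they are not mistaken for departures.

Nothing you describe requires rapid turnover of the reporter, so build the stable REV1 version and time the movement of GAL1 with it.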